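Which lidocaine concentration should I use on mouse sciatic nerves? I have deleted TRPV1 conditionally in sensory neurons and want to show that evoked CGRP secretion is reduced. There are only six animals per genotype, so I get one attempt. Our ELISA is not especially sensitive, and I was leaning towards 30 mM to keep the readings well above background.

People usually raise the dose to get more signal, but here that shrinks the wild-type response and hides the phenotype. At 30 mM, lidocaine also releases CGRP without TRPA1 or TRPV1, partly through intracellular calcium stores, so knockouts catch up with controls.

Put every nerve into 10 mM, once, for five minutes at 32°C and pH 7.4. Subtract the preceding five-minute baseline and compare genotypes. At that concentration, full loss of either channel should remove over 90% of release. It may not be the exact optimum, but it separates the groups.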